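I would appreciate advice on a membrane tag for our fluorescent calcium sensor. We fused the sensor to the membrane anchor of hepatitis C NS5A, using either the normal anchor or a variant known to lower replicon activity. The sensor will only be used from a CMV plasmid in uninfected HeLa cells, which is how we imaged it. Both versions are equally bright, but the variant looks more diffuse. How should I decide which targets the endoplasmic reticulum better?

Compare them directly. When mutants are imaged during replication, lower replication can itself alter the pattern, so equally impaired, unrelated controls are needed, and plasmid findings need checking in replicating cells. Your sensor never involves viral replication, and the plasmid is its intended setting.

Co-stain an endoplasmic reticulum marker, image randomly chosen cells with identical settings, and calculate each cell's Pearson correlation between sensor and marker. Choose the anchor with consistently greater overlap. NS5A localization findings vary among laboratories, so confirm your choice across independent transfections.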